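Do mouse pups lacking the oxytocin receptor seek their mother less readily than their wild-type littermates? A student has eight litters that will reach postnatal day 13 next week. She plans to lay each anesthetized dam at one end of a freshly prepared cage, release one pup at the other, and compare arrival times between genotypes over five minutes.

Arrival time is time spent motionless plus time spent traveling. On wholly clean bedding, most pups may freeze despite the dam's scent, so the first term can consume all five minutes in either genotype. Unfamiliarity is the likely cause, so shrinking that term calls for home odor. A single scented patch would divert pups and inflate the second term, so the odor must be everywhere. Therefore, for each trial, blend 30 cc of the litter's own soiled bedding into 100 cc of clean corncob and cover the floor evenly. The best ratio is unknown, so check first that most wild-type pups arrive.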